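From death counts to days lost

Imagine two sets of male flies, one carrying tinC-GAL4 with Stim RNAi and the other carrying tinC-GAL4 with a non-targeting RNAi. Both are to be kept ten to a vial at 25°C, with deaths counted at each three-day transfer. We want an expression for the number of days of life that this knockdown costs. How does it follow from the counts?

The driver here is tinC-GAL4, which spares the wings. An observed deficit is the sum of days lost through carrying damaged wings and days lost otherwise. The first term is large when 4xhand-GAL4 drives Stim or Orai RNAi in males, but here it drops out.

If d of the n flies alive at the start of an interval die, the fraction surviving it is 1 − d/n. Multiplying successive fractions gives the survival curve, whose median is the age at which it first reaches one half or less. Leave the flies intact, and report the control median minus the knockdown median.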